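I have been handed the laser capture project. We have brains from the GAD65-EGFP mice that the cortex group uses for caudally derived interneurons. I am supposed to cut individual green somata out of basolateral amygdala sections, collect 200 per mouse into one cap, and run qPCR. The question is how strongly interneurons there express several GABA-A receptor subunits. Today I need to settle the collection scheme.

Once cells share a cap I cannot separate them, so I must know what they are before cutting. Green is good evidence in cortex, but in the basolateral amygdala something like a third of this line's labeled cells seem to be principal neurons. Their receptor transcripts would be credited to interneurons. Tighter laser outlines would not help, because those cells carry EGFP themselves.

I will start with spare sections from several mice, staining for CaMKII alongside interneuron markers. Dividing the CaMKII-positive green cells by all green cells scored gives me p. Since the expected share depends on one antibody and few animals, I also want Slc17a7 and Gad1 in situ hybridization.

For collection, I need either an RNA-compatible identity stain or one cell per tube, typed by Slc17a7 against Gad1, Gad2 and Slc32a1. Getting 200 interneurons means screening at least 200/(1 − p) green cells, so I will allow 300 for now. Excitatory and ambiguous cells get their own groups. If almost none come out excitatory, I will recheck my typing and picking against the histology.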